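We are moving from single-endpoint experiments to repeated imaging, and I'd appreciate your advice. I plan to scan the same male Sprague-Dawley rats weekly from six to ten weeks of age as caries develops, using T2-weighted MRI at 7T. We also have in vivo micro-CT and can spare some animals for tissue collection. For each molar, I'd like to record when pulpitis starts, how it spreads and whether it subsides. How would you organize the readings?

Do not date onset from the first bright horn. In the caries model where this pattern is known, using rats of your strain, sex and ages, sound horns are almost always bright without inflammation. They are already bright at four weeks. Expect the same in your series, where it would make nearly every tooth seem diseased at the first visit.

Keep a sound group of the same age and scan it at every session. Hold the settings constant for both groups. You can use 0.3 mm slices with repetition and echo times of 3500 ms and 36 ms.

Early on, have someone score both groups blind. Stain a few sound molars for CD43 and CD68, including a deeply carious tooth as a positive control. If sound horns are bright and uninflamed, enter horn-only brightness as nondiagnostic throughout. It cannot clear a tooth either, because mildly inflamed horns look similar. If your sound teeth behave differently, validate brightness against histology before using it.

At each visit, stage the lesion separately on micro-CT as middle-third dentin, inner-third dentin or exposure. Then compare the MRI with that week's controls. Under an inner-third lesion with no exposure, record inflammation when brightness extends well into the coronal pulp beyond the normal horn. This is a usable visual call, without a validated cutoff or established accuracy. Don't substitute a curve of peak signal normalized to deep masseter, which won't dependably distinguish unexposed lesions from sound teeth.

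After exposure, expect the nearby pulp to darken. In a time series this resembles improvement, but the dark area coincides with dense inflammatory cells, and inflammation extends beyond it. A root canal with no signal is different, as it may be uninflamed.

Use the weekly images to follow advanced lesions, and assign your spare animals to histology at early and late ages to establish onset and severity.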